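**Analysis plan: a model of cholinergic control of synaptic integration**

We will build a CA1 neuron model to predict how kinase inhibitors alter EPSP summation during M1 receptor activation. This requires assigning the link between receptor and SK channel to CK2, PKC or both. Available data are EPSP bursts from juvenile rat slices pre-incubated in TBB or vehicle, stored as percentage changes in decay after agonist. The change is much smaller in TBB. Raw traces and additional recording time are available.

The baseline for the TBB percentages was recorded with TBB already present. CK2 inhibitors can lengthen decay by tens of percent, and TBB does so even with SK blocked. This may leave little room for further slowing while the agonist still inhibits SK. Fitting the percentages would hide the shift and could build the wrong kinase into every prediction. We will therefore assign the link from apamin-sensitive current.

1. We will incubate separate slices for at least one hour in vehicle, 10 μM TBB, 10 μM TMCB (another CK2 inhibitor) or 100 nM Go6976 (a PKC inhibitor).
2. We will obtain perforated patches with 80 μg/ml gramicidin in a potassium-based solution, adding 1 μM TTX and 10 μM XE-991 to the bath.
3. Cells will be stepped from −50 to +10 mV for 100 ms. The outward tail at −50 mV will be measured at baseline, in agonist and finally in 100 nM apamin.
4. Each cell will yield a remaining SK fraction, F = (I_agonist − I_apamin)/(I_baseline − I_apamin).
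5. We will estimate each inhibitor's difference from vehicle with confidence intervals. CK2 will enter the model if both its inhibitors move F toward 1, and PKC if Go6976 does.
6. Because findings conflict across laboratories, we will check the EPSP readout locally. We will compare raw baseline time constants, wash each inhibitor onto untreated cells for 20–30 minutes, and repeat after apamin. Further slowing in apamin will make an apparent block inconclusive.
7. We will check whether TBB and TMCB agree on EPSP decay, and use decay as supporting evidence only for inhibitors that leave its baseline unchanged.

Small samples cannot exclude a partial CK2 contribution, so wide intervals will be carried into alternative model fits. Somatic currents may miss regulation confined to spines, and the assignment will not be extended to other receptors.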